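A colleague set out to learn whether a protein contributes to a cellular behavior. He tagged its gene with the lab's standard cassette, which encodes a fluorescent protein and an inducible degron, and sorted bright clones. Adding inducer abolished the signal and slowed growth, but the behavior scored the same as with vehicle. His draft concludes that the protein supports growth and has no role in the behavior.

Review: The negative conclusion is premature. The fusion may retain enough activity for growth but too little for this behavior, leaving the inducer nothing to reduce. He should run the untagged parent in the same assay, with and without inducer. If his vehicle cells fall well below it, he should rebuild with the design best tried first, a minimal degron and short epitope. A separate selection marker and genotyping replace sorting, and immunoblotting confirms depletion. Evidence that smaller tags solve this is limited, so the new line must also match the parent.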